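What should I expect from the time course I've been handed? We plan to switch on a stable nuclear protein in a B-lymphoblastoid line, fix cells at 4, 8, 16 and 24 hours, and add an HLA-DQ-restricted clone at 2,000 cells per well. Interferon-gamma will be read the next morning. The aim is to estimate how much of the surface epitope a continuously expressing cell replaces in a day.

We'd be using a system that has only just started to represent one that has been running for ages. If output is drawn from a slowly filling reservoir, early output mostly reports how little the reservoir holds.

The reservoir here is the nuclear protein, which class II samples only gradually. Recognition of such antigens begins around 36–48 hours after induction and takes a week or more to level off. I therefore expect four background readings, and we might wrongly decide that established cells replace almost nothing in a day.

I need the protein in place and the surface empty. That can be arranged, because a long, cold acid wash can remove class II epitopes along with class I without killing these cells. I'll induce until recognition plateaus, then give 20 minutes on ice in 0.131 M citric acid with 0.066 M Na2HPO4, pH 3.1. I'll neutralise, wash and reculture, keeping the planned samples and adding time zero and several later days. Provided the cells survive and recognition starts near zero, the background-subtracted ratio of stripped to unstripped responses will track replenishment.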